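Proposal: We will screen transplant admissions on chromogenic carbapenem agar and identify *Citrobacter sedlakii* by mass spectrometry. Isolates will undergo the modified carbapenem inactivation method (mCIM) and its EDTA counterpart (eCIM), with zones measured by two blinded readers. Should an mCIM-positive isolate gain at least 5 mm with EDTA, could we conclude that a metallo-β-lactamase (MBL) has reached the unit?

Review: Biased zone reading is the obvious objection, and blinding answers it.

My concern is the leap from what a concentrated population does to which enzyme it holds. High cell numbers let marginal activity use up a substrate, while an inhibitor that also restrains growth may preserve the substrate without touching the enzyme.

Growth on your agar doesn't prove resistance, so susceptible cells could enter the mCIM at some 500 times the density of an MIC test. You risk announcing an MBL that the unit doesn't have.

In this species, an isolate with only the chromosomal class A enzyme SED-1 can degrade meropenem and meet the eCIM threshold, possibly because EDTA with meropenem suppresses it. The false-positive rate is unknown.

Please report "carbapenemase and enzyme class unconfirmed" under interim precautions, pending carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Add paired imipenem and imipenem-relebactam mCIMs with serine and MBL controls, where rescue by relebactam would support a serine enzyme. Even low MICs with negative PCR can conceal an MBL such as IMP-27, so require completed inhibitor tests or sequencing before precautions end.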